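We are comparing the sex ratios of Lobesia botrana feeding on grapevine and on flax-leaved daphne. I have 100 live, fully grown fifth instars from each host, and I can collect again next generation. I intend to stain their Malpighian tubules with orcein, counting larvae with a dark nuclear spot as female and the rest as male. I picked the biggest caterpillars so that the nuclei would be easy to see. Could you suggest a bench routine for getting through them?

Make the gonads your basis for sexing this collection. The spot is formed by W chromosome copies, and in your species it can dwindle or vanish in the huge nuclei of fifth-instar females. Your rule could count those females as males, even on flawless slides.

Open each larva and record testes or ovaries. If you are unsure of recognising them, rear the larvae individually and sex the pupae, recording any deaths. Where you have only a slide, accept a consistent spot as female and leave a negative undetermined. For each host, with F females and U undetermined among N larvae, report a female fraction between F/N and (F + U)/N.

Next generation, collect around the third instar, when the spot is clear. Fix the tubules briefly in Carnoy, stain with 1.5% lactic acetic orcein, and read many nuclei per larva. Include independently sexed larvae of that stage from both hosts, because little is known about variation between populations. Once those control females reliably show the spot, you can count negatives as males.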